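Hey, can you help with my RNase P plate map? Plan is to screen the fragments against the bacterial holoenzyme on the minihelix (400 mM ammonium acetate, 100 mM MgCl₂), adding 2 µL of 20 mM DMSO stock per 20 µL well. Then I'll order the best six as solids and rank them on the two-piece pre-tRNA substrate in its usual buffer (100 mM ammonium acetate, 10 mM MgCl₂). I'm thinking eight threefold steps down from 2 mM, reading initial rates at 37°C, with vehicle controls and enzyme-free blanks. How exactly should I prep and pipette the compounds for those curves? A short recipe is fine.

Copying the screen's addition would give me 2 mM compound in 10% DMSO, so I first need to know whether that solvent level suits the second assay. The minihelix is a single hairpin supported by very high salt and magnesium. The ranking substrate relies on two separate strands staying paired at 37°C, with a quarter of the salt and a tenth of the magnesium. DMSO weakens base pairing, and dilute strands that separate are slow to find each other again. I could therefore lose cleavable substrate in every well. Vehicle controls and blanks would share that loss, so normalizing would conceal it without restoring the signal.

Compound could also disappear by precipitation, though fragments are usually fairly soluble and I can inspect the top dose. Magnesium sequestration worries me less, with 10 mM against at most 2 mM compound. I can't be sure the substrate will come apart without knowing its pairing, but starting from solids makes that risk cheap to avoid. I'd run these curves at 1% DMSO.

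I'd dissolve each solid at 200 mM in DMSO and make eight concentrations by serially transferring 5 µL into 10 µL DMSO. Next I'd mix 2 µL of each into 98 µL of the 100 mM ammonium acetate, 10 mM MgCl₂ assay buffer, treating neat DMSO identically for controls and blanks. Each well gets 10 µL of that plus 5 µL of 4× holoenzyme, or buffer for blanks. After ten minutes at 37°C, I'd start with 5 µL of 4× substrate, annealed beforehand without solvent. That spans 2 mM to about 0.9 µM.

Before committing compounds, I'd confirm that 1% DMSO matches a solvent-free reaction in both baseline and rate. If a stock or intermediate won't dissolve fully, I'd start that curve lower and keep the DMSO at 1%.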